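A scrap of native protein, about two dozen amino acids long, can remain attached to a fluorescent gene reporter. An antibody meant to verify the reporter may then bind the reporter itself, giving perfect overlap even in the wrong cells. Confirmation is worth little when a single fault can control both results.

**Exercise**

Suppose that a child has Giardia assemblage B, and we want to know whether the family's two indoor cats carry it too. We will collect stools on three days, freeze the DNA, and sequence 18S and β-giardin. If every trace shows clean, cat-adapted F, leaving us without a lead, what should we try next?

**Solution**

Before turning to the water supply, ask whether these results could match for a bad reason. Like the fluorescence and the stain, they share a dependency: each shows only what amplifies well from a possible mixture. Both might favour F, and the cats would be dismissed too soon. Here, however, keep the original finding, since F really is present.

Concordant 18S and β-giardin sequences do not exclude B. Both often miss it, probably through preferential amplification. Run glutamate dehydrogenase on the stored DNA, consider a B-specific PCR, and include a known F and B mixture, which should reveal B. Repeat any positive, which supports carriage without proving transmission. Until an assay capable of finding B has worked on its samples, record each cat as "undetermined".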